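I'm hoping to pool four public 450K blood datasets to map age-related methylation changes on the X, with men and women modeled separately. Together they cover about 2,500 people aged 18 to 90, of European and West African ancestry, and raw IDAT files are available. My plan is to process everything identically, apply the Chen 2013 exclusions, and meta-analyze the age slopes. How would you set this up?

Change the variant filter before estimating any slopes. Chen's polymorphic list removes nothing from the X, so genotype effects would remain in your measurements. They could resemble aging wherever ancestry differs between younger and older participants. Chen's cross-reactive list does cover the X and can stay.

Take a recent polymorphic annotation, such as Zhou 2017, and confirm which SNP reference it uses. Look up each flagged probe's chromosome in the 450K manifest. With a minor allele frequency cutoff of 1%, you should see around 150–180 on the X. An empty count, or just a few dozen, means you need to supplement the list and recount. Apply the same final exclusions to all four datasets.

Is that certain to remove every genetic artifact? No. Your participants can carry variants that even recent annotations miss, particularly if their populations are poorly represented in SNP databases. With a pool this large, screening the raw fluorescence intensities with UMtools is worth considering too.

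Adopt the recent annotation, verify its X count, and only then fit the age models.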